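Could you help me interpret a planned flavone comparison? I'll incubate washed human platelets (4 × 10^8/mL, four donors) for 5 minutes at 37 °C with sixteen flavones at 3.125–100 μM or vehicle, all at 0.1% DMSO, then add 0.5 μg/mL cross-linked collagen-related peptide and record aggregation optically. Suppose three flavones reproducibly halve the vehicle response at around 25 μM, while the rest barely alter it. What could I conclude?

Let's imagine that our three hits later prove worthless, although every vehicle trace looked normal, and work back to what could have fooled us.

We might start with the DMSO, since a solvent effect would be built into the baseline. It can inhibit platelets, but that generally becomes appreciable at around 0.5–1% and above, and we have 0.1% in every cuvette. To create our pattern, it would have to interact strongly with just three compounds. Thirteen others in the same solvent barely change the response, so we can dismiss this.

Next we look at what the vehicle cannot show, which is the compounds' own effect on light transmission. Flavones absorb mainly ultraviolet and blue light, whereas aggregometers usually read in the red or near infrared. A precipitate could scatter light, but 25 μM is only about 7 μg/mL, set against a few milligrams of platelets per millilitre. Halving the signal that way is implausible, and substantial cloudiness would show before we added agonist.

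Finally, damaged platelets also aggregate poorly, and the vehicle would miss that too. We would need extensive injury within minutes at 25 μM, which is unlikely for simple flavones, as they are not strong detergents. Gross lysis would also clear the suspension during preincubation. A lactate dehydrogenase release measurement would be a reasonable addition when we characterise the hits.

So we can conclude that three flavones inhibit aggregation triggered through the collagen receptor GPVI in washed human platelets, with half inhibition at about 25 μM, while the others have little activity under these conditions. Those three deserve follow-up, and their shared features suggest a first structure–activity hypothesis. We have not yet located their target, which could lie anywhere from early signalling through ADP and thromboxane feedback to the integrin. Other agonists would test selectivity, and platelet-rich plasma would show how much potency survives protein binding.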